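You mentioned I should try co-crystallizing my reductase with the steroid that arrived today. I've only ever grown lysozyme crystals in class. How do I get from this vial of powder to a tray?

Dissolve some steroid in DMSO at 50 mM, or try ethanol if it resists. Add 1 µl to 49 µl of protein at about 10 mg/ml, mixing immediately, for 1 mM steroid and 2% solvent. If your reductase uses NADPH, include 1 to 2 mM NADP+, which often helps binding without reducing the steroid.

Leave it on ice for an hour, then spin for ten minutes at top speed. Slight cloudiness is normal with steroids. If it precipitates heavily, add less steroid to dilute protein, then concentrate.

Use the supernatant for sitting drops of 1 µl protein plus 1 µl reservoir, around any known condition. Otherwise, ask for help running a commercial screen with 200 nl drops. Seal, store at 20 °C and inspect every few days. Include protein-free controls, because steroids crystallize too.

If those controls precipitate heavily and nothing grows, a surfactant might keep the steroid dissolved. Try 10 mM steroid in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, adding 0.2 µl per 2 µl steroid-free drop.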